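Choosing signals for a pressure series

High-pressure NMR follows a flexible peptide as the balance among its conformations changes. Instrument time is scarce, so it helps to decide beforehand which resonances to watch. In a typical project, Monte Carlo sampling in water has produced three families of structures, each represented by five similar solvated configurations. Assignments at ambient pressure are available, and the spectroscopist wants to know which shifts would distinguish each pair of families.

Remove the explicit waters before computing shieldings, and represent the solvent by a continuum such as COSMO (ε = 78.4). Keeping the sampled shell seems more realistic, but a Monte Carlo configuration captures just one of the countless water arrangements that a spectrometer averages. Across five configurations, the added variation can conceal most contrasts between families. The continuum underestimates amide proton shifts, yet that bias mostly drops out of a difference, unless an amide switches between water and an internal hydrogen bond partner.

Prepare each structure by relaxing it semiempirically within its frozen shell before discarding the shell. Obtain quick empirical predictions, which often separate conformations no worse than DFT, and then use GIAO calculations for wider coverage. For each pair of families, evaluate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], with s the standard deviation within a family. Follow nuclei exceeding 3.29, and exclude no atom type in advance.

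This practice rests on sparse and conflicting evidence. Confirm it locally by recalculating one hydrated fragment across all configurations and comparing the denominators.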